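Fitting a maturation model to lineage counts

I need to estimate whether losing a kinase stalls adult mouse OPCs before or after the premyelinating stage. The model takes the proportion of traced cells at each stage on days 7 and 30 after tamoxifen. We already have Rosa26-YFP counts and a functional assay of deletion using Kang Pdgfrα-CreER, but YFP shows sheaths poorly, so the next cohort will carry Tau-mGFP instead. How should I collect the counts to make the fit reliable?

Build the Tau-mGFP cohort on Rivers Pdgfrα-CreERT2, and reserve Kang for a separate EdU experiment. Despite behaving well with Rosa26-YFP, Kang can turn on Tau-mGFP across the CNS at both of your time points, making individual cells impossible to stage. Cutting tamoxifen to a single dose is unlikely to rescue it. The evidence is narrow, and neither the labeled cell types nor their dependence on tamoxifen is established, so check your own tissue early.

1. Verify the provenance of the mice you obtain. These are separate lines with nearly identical names. Rivers recombines roughly half of OPCs at other loci, whereas Kang reaches about 90%.

2. Run a small pilot at days 7 and 30, with vehicle-treated and Cre-negative animals. Immunostain for GFP and PDGFRα, and expand breeding only when lineage cells are individually resolvable.

3. Assign each green cell a stage. PDGFRα-positive cells are OPCs, which this reporter does label. PDGFRα-negative cells without internodes are premyelinating, and cells with internodes are myelinating. Fit regions separately, since by day 30 you should expect about a fifth of labeled cells to be myelinating in motor cortex and somewhat over half in corpus callosum.

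4. Check that the same fraction of OPCs is labeled in each genotype before comparing stages.

5. Estimate deletion from your functional assay, because GFP does not prove kinase loss. The Rivers deleted fraction is approximately (mean reduction with Rivers ÷ mean reduction with Kang) × the Kang deleted fraction. Undeleted cells will pull your fitted knockout rates toward control values.

6. Test the conclusion, especially a null result, in Kang mice without Tau-mGFP. Starting on day 7, provide EdU at 0.2 mg/mL in drinking water for about 24 days. Make sure nearly all OPCs are labeled, then compare densities of EdU-positive, CC1-positive oligodendrocytes. Take the model's OPC density and survival inputs from this driver too.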